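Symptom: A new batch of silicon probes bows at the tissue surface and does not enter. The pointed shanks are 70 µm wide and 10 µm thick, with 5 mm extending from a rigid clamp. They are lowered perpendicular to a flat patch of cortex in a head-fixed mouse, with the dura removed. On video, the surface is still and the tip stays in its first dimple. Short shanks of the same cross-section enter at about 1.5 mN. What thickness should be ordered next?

The likely cause is that the shank buckles below the force needed for entry. Size the replacement with the ordinary fixed-pinned calculation.

1. Identify how the tip is supported. On a curved, mobile, tough-sheathed target such as a ganglion, the tip can skate or the tissue can roll, so the effective length factor must be K = 2. Here the approach is perpendicular, the cortex is flat and still, and the tip stays where it lands. Use the usual K = 0.7.

2. Take the penetration force from shanks that do not buckle, since weak ones record only easy entries. The short shanks give F = 1.5 mN.

3. Calculate the present buckling load, P = π²EI/(KL)², where L is the unsupported length and I = wt³/12 for width w and thickness t. With Young's modulus E = 169 GPa, P is about 0.8 mN. That is roughly half the entry force and explains the bowing.

4. Solve for the minimum thickness, t = [12F(KL)²/(π²Ew)]^(1/3). The result is about 12.4 µm.

5. Update F for the thicker section and recalculate, then allow for force scatter and fabrication tolerance. A 16 µm shank carries about 3.3 mN and is a reasonable order if the updated forces stay comfortably below that. If the target depth permits, shortening the exposed length also helps.

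6. Record force and video over repeated insertions of the replacement into fresh tissue. An abrupt force drop marks puncture, while bowing without that drop marks buckling. Compare any failure loads with the predictions for K = 0.7, 1 and 2 to confirm the tip support.

Designing for a free tip would double the calculated thickness and injure more cortex to prevent a movement that this preparation does not show.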